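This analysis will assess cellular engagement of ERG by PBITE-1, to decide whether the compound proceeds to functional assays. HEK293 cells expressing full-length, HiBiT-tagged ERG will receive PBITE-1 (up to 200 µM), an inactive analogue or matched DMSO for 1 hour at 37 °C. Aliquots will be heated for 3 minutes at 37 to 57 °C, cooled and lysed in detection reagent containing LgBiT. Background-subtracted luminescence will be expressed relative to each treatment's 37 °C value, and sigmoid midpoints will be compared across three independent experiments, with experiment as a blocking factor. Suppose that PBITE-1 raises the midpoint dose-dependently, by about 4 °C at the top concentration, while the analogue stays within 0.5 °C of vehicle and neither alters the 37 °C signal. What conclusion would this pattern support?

Cellular thermal shift assays were developed largely on soluble, well-folded proteins such as enzymes. They rely on the target unfolding and aggregating over a limited temperature range, and on ligand binding delaying that loss. ERG is a less typical subject, being a chromatin-associated transcription factor with long disordered regions. It does, however, have folded PNT and ETS domains that can supply a transition. If disorder defeated the method, the likely outcome would be a flat curve or a missed binding event. A measurable midpoint that moves with dose indicates that ERG behaves well enough here.

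The tag could also alter stability or binding. HiBiT is only eleven residues long, and its large partner, LgBiT, arrives after heating, so no assembled luciferase is present to melt or be stabilised. Any constant effect on ERG's midpoint is shared by all treatments and cancels. To produce a false 4 °C shift, the tag would have to create a compound-dependent response that also distinguishes PBITE-1 from its analogue, which is unlikely.

Finally, 200 µM is high enough to raise the possibility of cell stress or interference with detection. The unchanged 37 °C signal argues against luciferase inhibition or loss of ERG, and normalisation removes any uniform scaling of the signal. Nonspecific effects of the chemical scaffold should also appear with the analogue, whose shift is at most about an eighth as large. Stabilisation through an ERG partner remains formally possible, as in any intact-cell thermal shift, but nothing here favours it over binding to ERG.

The pattern therefore supports the conclusion that PBITE-1 enters cells and engages full-length ERG, stabilising it in a dose-dependent and structure-dependent manner. The shift does not give an affinity or show that ERG activity is inhibited. PBITE-1 should proceed to functional assays, with the inactive analogue alongside it.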